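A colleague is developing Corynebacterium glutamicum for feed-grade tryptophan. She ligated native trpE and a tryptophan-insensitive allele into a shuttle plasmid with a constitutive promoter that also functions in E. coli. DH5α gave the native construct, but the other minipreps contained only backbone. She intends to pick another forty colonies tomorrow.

Further picking is unlikely to help. Success with the native gene suggests that the cloning works and that E. coli cannot tolerate the unregulated enzyme, which is possible even on rich agar and without its partner subunit. She should desalt a fresh ligation, electroporate it into C. glutamicum itself and plate everything. She can then find clones by PCR across a vector-insert boundary and sequence the amplified promoter and gene, avoiding E. coli throughout. This extrapolates from sparse mycobacterial evidence, so she should run the native ligation alongside to check transformation efficiency.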